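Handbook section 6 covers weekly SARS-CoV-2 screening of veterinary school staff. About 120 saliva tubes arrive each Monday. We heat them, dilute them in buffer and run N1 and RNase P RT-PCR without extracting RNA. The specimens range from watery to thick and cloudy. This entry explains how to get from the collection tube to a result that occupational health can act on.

1. Heat closed tubes at 95 °C for 30 minutes, cool them, and mix in an equal volume of 2× TBE-Tween. This is the last time you mix them.
2. **Stand the tubes upright at room temperature for at least five minutes.** Suspended particles probably inhibit the reaction, and they can raise Ct enough to hide a positive.
3. **Transfer 5 µL of upper liquid into 15 µL of master mix.** Never vortex, flick or pipette-mix the tube, even between wells, because that lifts the sediment. If it lifts, wait again.
4. Interpret negatives cautiously, because some samples still lose viral signal while RNase P amplifies normally. A separate aliquot spiked with inactivated virus tests for interference more directly.
5. If that spike fails or infection is suspected, extract RNA or request a swab. Dilution and extra heating are unreliable remedies.
6. Before adopting this procedure, compare Ct values and detection in a few dozen individually spiked negative salivas, each tested mixed and settled. Laboratories disagree about the benefit, so confirm it with our reagents.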